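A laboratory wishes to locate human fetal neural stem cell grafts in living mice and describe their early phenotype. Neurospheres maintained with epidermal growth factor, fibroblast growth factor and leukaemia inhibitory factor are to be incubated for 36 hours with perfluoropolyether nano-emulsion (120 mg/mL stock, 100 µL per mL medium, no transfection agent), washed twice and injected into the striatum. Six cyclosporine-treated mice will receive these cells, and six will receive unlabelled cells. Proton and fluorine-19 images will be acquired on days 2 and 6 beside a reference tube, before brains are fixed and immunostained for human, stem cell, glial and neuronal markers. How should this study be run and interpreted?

If this study misled you despite good controls, the likeliest cause would be reading a steady fluorine spot as a healthy graft. Perfluoropolyether can persist in debris or host phagocytes after cells die, which the reference tube cannot reveal. Some early death is likely, but over six days the released label should mostly stay at the graft site. That undermines live-cell counting much more than localisation, and your human marker will expose outright graft loss.

The droplets might also alter division or differentiation. A large effect is unlikely with an inert label and no transfection agent, and your unlabelled group tests for it directly.

Run the study as planned, checking viability, fluorine per cell and baseline markers in an aliquot of the injected preparation. Match cell doses and scan settings, and use injectable anaesthesia to avoid isoflurane's fluorine signal. Align the day 6 images with sections, and score phenotype only in human-marker-positive cells. Expect a stable spot at labelled grafts, none at unlabelled grafts, and similar, largely immature phenotypes in both groups so soon after growth factor withdrawal. Take location from MRI and survival and phenotype from histology, remembering that GFAP alone can also mark neural stem cells.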